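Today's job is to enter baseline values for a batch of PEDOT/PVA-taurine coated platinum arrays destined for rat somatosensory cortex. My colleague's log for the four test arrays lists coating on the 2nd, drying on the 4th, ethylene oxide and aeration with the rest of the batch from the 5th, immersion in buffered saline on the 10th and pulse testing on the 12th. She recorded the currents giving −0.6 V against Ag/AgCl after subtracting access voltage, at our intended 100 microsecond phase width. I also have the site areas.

I should use her measurements as they stand and calculate the baseline in the ordinary way. For every site, the charge injection limit is the recorded current multiplied by 100 microseconds and divided by geometric area. I will average within each array, then report the mean and spread across the four.

I would hesitate if the pulse data came from freshly made coatings that were dried and sterilised afterwards. That treatment tends to reduce the limit, sometimes with no early sign in charge storage capacity, and the old figure can then exaggerate what is safe. In that case I would need to rehydrate the arrays and test again.

The dates settle it, though. She pulsed these on the 12th, after sterilisation and two days back in saline, and they went through the cycle with the implant batch. Whatever the processing cost is already in her numbers. Discounting them would count the loss twice, and another round of testing would only repeat her work.

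I will enter the results as saline values at 100 microseconds and leave our routine polarisation check in the post-implant schedule.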